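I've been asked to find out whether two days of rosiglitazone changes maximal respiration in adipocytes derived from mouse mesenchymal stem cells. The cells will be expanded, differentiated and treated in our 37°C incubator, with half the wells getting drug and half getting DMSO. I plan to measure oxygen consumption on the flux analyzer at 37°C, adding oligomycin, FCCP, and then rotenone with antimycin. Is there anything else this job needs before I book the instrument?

I know of one way the analyzer's temperature can mislead me with these cells. After adapting to 31°C, they have a higher FCCP-stimulated maximum than 37°C-cultured controls when both are measured at 31°C, and measuring at 37°C hides that advantage. If I had a cool-adapted group, I would run both groups at both temperatures and label each maximum accordingly.

My cells, though, will spend their whole time in culture at 37°C. The drug and DMSO wells share one temperature history, and I will measure them at the temperature they grew in. There is no cool adaptation here to be hidden, so a 31°C run would answer a question nobody has asked me.

That leaves the ordinary preparation. I'll titrate FCCP in both treatments so that the dose doesn't cap either response, and put drug and vehicle wells on the same plates. For each well, I'll take the FCCP-stimulated rate, subtract what remains after rotenone and antimycin, and normalize to cell number. I'm booking the analyzer at 37°C and comparing the maxima as planned.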